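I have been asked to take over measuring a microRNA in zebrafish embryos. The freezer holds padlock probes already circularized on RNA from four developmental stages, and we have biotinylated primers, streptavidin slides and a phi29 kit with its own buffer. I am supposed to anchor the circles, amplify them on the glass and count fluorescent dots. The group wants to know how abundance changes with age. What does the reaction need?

I need each anchored circle to show up exactly once. Kit buffer alone won't manage that, because products sprawl over streptavidin glass as dim patches with several peaks, and I would overlook some and count others twice. So I'll amplify in 15% PEG 4000, using 15 µl of 50% stock per 50 µl, for two hours at 37 °C. That should leave about one bright, round dot per captured circle, far more than compaction oligonucleotides would. Since that optimum comes from one slide type, I'll check 0, 10, 15 and 20% on ours.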